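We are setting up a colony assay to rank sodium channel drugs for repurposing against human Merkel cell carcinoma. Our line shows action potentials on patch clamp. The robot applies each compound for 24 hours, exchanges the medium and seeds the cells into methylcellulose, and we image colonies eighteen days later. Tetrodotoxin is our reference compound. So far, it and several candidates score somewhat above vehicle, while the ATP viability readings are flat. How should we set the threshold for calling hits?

Scores above vehicle can appear when an excitable cell adapts to blockade and then loses the blocker. The compensation outlasts the drug, and activity overshoots. Your robot may therefore be stimulating the cells at the medium exchange. An effective, readily reversible inhibitor could rank last, and no threshold would repair that.

Rebuild the assay around eighteen days of uninterrupted exposure.

1. Put each compound in the methylcellulose and replenish it according to its stability. Use 1 µM tetrodotoxin as the reference, after confirming that it silences this line.
2. Retain vehicle and the 24-hour washout as comparison arms. Fewer colonies with constant drug and more after removal is the pattern expected when firing supports growth.
3. Counter-screen in non-excitable cells to expose unrelated toxicity. Rank by colonies, because short-term ATP readings can stay level despite a real effect.
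4. Collect phospho-CREB samples as an activity readout before addition, during exposure and across several times after the exchange. Back these up with calcium imaging or patching.
5. Call a hit when continuous exposure demonstrably suppresses firing, lowers colony counts reproducibly beyond vehicle variation and spares the counter-screen.
6. To validate the mechanism in mice, sustain inhibition there as well. Tetrodotoxin is too toxic for that, so express PSAM4-GlyR with luciferase and pilot uPSEM817 at 0.3 mg/kg intraperitoneally, five days out of seven. Include ligand and vehicle groups for both channel-bearing and channel-free cells. Check that the chloride gradient makes the channel inhibitory, and close up dosing gaps if activity surges on withdrawal. Start at injection for seeding or on day three for outgrowth.

I am extrapolating from limited evidence in mouse small-cell lung cancer, where rebound is deduced from signalling and growth and its duration is unknown. Steps 2 and 4 will show whether it applies to your cells, and they need repeating for each compound and exposure time.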